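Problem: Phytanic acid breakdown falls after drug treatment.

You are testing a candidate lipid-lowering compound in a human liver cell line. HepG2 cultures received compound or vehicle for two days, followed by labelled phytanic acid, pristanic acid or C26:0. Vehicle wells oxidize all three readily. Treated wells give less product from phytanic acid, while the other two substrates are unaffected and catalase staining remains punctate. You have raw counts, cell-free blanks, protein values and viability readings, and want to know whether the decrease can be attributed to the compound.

Analyse this as an ordinary comparison of treatment with vehicle.

The cell line would be a concern if it were IHH, the hepatocyte line immortalized with SV40 large T antigen. The IHH stock that has been examined lacks PEX7, the receptor that brings phytanoyl-CoA hydroxylase into peroxisomes. Its α-oxidation is therefore low before any treatment, despite normal catalase staining and β-oxidation. Your cultures are HepG2, which import this enzyme and suit the assay, and your vehicle wells oxidize phytanic acid readily. There is no reason to change cells or begin a PEX7 rescue experiment.

1. Subtract the matching cell-free blank from each reading, so that background from the substrate is not counted as product.
2. Convert net counts to pmol using the specific activity of the substrate, allowing for counting efficiency and the fraction of the sample counted.
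3. Calculate each rate as pmol of product divided by incubation hours and by mg of protein. Raw counts alone would confuse fewer cells with slower metabolism.
4. Review the viability readings. Interpret doses that leave the cells healthy, since dying cells lose activity for many reasons.
5. Divide each treated rate by the vehicle rate from the same run. Do this separately for all three substrates.
6. Average replicate wells within each run, then summarize the ratios across independent runs with a confidence interval.

If the phytanic acid decrease survives normalization in healthy cultures, report that the compound reduces α-oxidation in HepG2 cells under these conditions. Present the pristanic acid and C26:0 rates beside it as evidence that peroxisomal β-oxidation is spared. Finding which step the compound affects is a follow-up question, and it need not delay this conclusion.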